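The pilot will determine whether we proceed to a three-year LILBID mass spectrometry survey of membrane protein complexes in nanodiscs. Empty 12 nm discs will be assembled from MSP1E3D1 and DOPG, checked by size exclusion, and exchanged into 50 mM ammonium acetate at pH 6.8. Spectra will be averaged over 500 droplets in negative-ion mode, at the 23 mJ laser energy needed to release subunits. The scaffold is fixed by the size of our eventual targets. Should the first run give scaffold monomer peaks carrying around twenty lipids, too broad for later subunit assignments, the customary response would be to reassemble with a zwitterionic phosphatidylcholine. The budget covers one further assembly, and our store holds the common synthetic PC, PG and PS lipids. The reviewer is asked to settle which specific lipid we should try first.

A broad scaffold peak reports the spread in the number of lipids that survive desorption on the protein. It does not reveal which end of the lipid holds them there, and switching to PC presumes that the headgroup is responsible.

Salt adducts or unresolved water could also broaden the peak, but ammonium acetate is volatile, and twenty DOPG molecules amount to about 15 kDa, far beyond plausible salt adduction. Aggregated starting material should be caught by size exclusion. Averaging more droplets would only define the same distribution better. Lowering the laser energy would tend to retain more lipid, and the scaffold is fixed, so the lipid is the right variable.

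The case for PC is that anionic PG might cling to the scaffold's lysines and arginines. That is possible, but MSP1E3D1 is net negative at pH 6.8 and is detected as an anion, so overall repulsion should favour shedding PG. PC retains a phosphate that can pair with basic residues and adds a choline that can pair with acidic ones. It also gives up charge that may help negative-ion signal and keep discs dispersed. A neutral headgroup therefore offers no assured improvement.

The acyl chains are the stronger suspect. The scaffold grips the bilayer through the hydrophobic faces of its helices, and LILBID releases complexes directly from liquid water, where those contacts matter. DOPC would keep the same two eighteen-carbon chains and risks reproducing the problem, while POPC or POPG would change them only modestly. Myristoyl chains offer less contact with both protein and neighbouring lipids, so they should detach more readily. Lauroyl chains go further, but make a bilayer rather thin for the eventual targets. DMPC has the desired chains, though it adds a headgroup change of uncertain benefit, and PS offers no evident advantage.

The remaining assembly should use DMPG, prepared near its phase transition at about 24°C and measured at the same 23 mJ. Confidence is moderate, since easier shedding is inferred from the chemistry, and the peaks may narrow without becoming entirely free of lipid.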